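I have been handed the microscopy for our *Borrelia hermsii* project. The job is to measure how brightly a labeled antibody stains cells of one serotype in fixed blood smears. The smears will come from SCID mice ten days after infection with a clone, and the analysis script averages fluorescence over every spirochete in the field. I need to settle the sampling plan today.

Each smear captures descendants of cells that can switch Vmp spontaneously, with or without antibodies. Day-10 SCID cultures are likely to be mixed, so my smears may be too, and unstained variants would lower the average. I will sample earlier and compare each mouse's vmp expression-locus digest and sequence trace with the inoculum's, watching for additional bands or peaks. Day 3 is my first candidate, though its apparent purity is known only from immunocompetent mice. With evidence this slight, and culture outgrowth possibly contributing, I should type serial blood samples directly.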